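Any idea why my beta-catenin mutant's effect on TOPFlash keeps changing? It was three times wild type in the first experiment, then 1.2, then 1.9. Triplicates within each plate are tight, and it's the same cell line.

My best bet is that wild type is moving, rather than the mutant. If yours is a stabilizing mutation, a strong transfection or a late harvest can let wild type overwhelm the destruction complex and catch up. Tight triplicates won't reveal this, especially if they share one transfection mix.

Replot each construct as fold over empty vector for each day, alongside raw Renilla, and consider these causes:

1. The response is near saturation. Suspect this if wild type was highest in the 1.2 run. Try 5, 15, 50 and 150 ng per 24-well, topped up with empty vector, and choose a dose on the rising part of the curve. Reading earlier may also help, so try about 9 hours after transfection, or later if the signal is near baseline.
2. Cell state varies. Density affects both transfection and junctional beta-catenin, so seed counted cells at similar passage, with one serum lot and a fixed harvest time.
3. The DNA or mixes vary. If preps changed between runs, remake and quantify both side by side. Dilute stocks so you pipette at least 2 µl.
4. Renilla is distorting the ratio. If it tracks with the construct, compare TOP with FOPFlash and try another normalizer.

I'd run the titration with two independent mixes per condition and blot parallel wells, then repeat the best dose and time on three days and analyze the log ratios. If it still scatters, you may simply have a roughly twofold effect that needs five or six experiments.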